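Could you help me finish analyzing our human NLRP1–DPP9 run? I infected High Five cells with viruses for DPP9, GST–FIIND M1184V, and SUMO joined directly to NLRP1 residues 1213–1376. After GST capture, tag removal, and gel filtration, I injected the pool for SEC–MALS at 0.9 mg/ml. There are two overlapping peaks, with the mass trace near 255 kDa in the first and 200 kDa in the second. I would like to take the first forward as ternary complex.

A quick fit across both peaks would give an average mass that describes neither species. Fit them separately, and your interpretation is reasonable.

Copurification is deceptive when autocleaved FIIND is the only source of UPA. Its halves stay together, leaving a weak binary complex that looks fine during purification and then falls apart in SEC–MALS. Your third virus already supplies free UPA with its native N-terminus, so that shortage does not apply, and you can proceed as planned.

1. Set one fitting window in each peak, away from the overlap.
2. Report the first as consistent with a DPP9 dimer carrying one FIIND and one UPA, since 200 + 35 + 18 gives 253 kDa. Assign the second to DPP9 dimer.
3. Check the leading fractions on a gel and pool them.

Describe the stoichiometry as inferred, because resolution is incomplete and occupancy may change with concentration. Experience with this assembly varies among laboratories, so use the routine control of omitting the third virus to verify the assignment in your hands.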